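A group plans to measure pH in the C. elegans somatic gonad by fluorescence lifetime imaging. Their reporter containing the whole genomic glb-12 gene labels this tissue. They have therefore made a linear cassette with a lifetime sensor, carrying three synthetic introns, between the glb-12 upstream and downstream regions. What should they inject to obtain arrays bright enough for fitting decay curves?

Fitting a lifetime requires photons from sensor made in the gonad. The glb-12 flanks drive expression there only when native introns are present. The reporter had them, but this cassette does not, and synthetic introns cannot substitute. Because injected DNA joins into arrays, separate pieces can presumably bring intronic elements near the promoter.

So inject the cassette at 50 ng/µL with a marker and three purified genomic PCR products, covering intron 1, introns 2 and 3, and intron 4, each at 2–6 ng/µL. The gain is unquantified, so compare gonad fluorescence with fragment-free lines before fitting.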